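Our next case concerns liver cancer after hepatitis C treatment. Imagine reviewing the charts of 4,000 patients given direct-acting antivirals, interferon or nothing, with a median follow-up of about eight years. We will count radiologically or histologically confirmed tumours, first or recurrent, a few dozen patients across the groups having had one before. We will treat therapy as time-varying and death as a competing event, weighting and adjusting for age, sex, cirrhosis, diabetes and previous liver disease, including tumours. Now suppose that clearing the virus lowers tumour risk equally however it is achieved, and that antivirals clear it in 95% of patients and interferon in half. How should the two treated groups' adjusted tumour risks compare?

I'll follow the benefit from prescription to clearance to tumour. Suppose, roughly, that clearance cuts risk to 0.3 of its uncured level. The antiviral group then averages 0.95 × 0.3 + 0.05 = 0.335, and the interferon group 0.5 × 0.3 + 0.5 = 0.65. Adjustment for baseline characteristics leaves that difference intact.

Could recurrences overturn it? A few dozen patients might contribute twenty tumours among perhaps two hundred, probably disproportionately after antivirals. That could distort a crude comparison, but previous tumours are adjusted for. Enough imbalance would have to survive to double the antiviral estimate, which seems unlikely. Repeating the analysis without those patients would check this.

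I also wonder where interferon failures go. If they are retreated with antivirals, they leave behind an interferon group enriched for cures. Even if failures supplied only a quarter of its follow-up, however, its risk would be 0.475, giving a ratio near 0.7. Erasing the gap would require almost all their follow-up to disappear.

So I expect lower adjusted tumour risk with antivirals, roughly half that with interferon under my illustrative assumption, and somewhat closer if retreatment is common. Equal benefit per cure yields equal risks only among patients with the same clearance status.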